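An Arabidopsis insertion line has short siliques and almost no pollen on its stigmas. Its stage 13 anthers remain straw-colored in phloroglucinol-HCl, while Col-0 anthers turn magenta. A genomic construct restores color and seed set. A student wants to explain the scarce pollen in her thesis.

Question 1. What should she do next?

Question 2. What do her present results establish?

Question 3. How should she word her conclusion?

Answer 1. She should examine anther opening and contents in at least three plants per genotype. Toluidine blue sections spanning stages 11 to 13 will show whether the septum opens at 12, whether the stomium opens at 13, and when any pollen vanishes. Alexander staining of intact anthers separates purple grains with cytoplasm from green, aborted shells.

Answer 2. They establish that the gene affects both color and fertility, possibly by separate routes. Phloroglucinol chiefly reports coniferaldehyde residues, so almost colorless anthers can retain lignin and split on time. She can check lignin through autofluorescence of cleared endothecium, using 405 nm excitation, 420–530 nm collection and identical confocal settings. A preserved signal suggests altered composition, while a lost signal supports reduced deposition.

Answer 3. For now, she should write, "Reduced staining suggests altered lignin content or composition, and the cause of low pollen release is undetermined." Even "probably indehiscent" is unsupported. She can report failed dehiscence if pollen sits in closed or late-opening anthers, or abortion if normally opening anthers contain collapsed grains.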